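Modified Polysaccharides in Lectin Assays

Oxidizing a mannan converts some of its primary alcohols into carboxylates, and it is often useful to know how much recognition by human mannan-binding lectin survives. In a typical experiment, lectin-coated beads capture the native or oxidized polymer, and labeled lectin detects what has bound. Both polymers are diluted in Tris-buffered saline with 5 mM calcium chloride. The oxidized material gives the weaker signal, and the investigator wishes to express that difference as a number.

That number depends on the buffer. At 5 mM, calcium vastly outnumbers the carboxylates, yet the assay can still understate the derivative's relative binding. Titrate both polymers at 5, 30 and 100 mM calcium, holding each level through capture, washing and detection. At each level, calculate R, the oxidized concentration divided by the native concentration giving the same unsaturated, blank-corrected signal. Expect partial recovery from about 30 mM upward, with native mannan little changed. Report the whole series, and make the main comparison at the lowest level where R plateaus, adding levels if needed.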